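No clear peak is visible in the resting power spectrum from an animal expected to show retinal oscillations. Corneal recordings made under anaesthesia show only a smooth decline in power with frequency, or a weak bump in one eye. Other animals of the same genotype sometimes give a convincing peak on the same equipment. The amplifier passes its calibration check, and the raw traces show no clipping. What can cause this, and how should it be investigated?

The most likely cause is the animal's state during recording, especially anaesthesia. Retinal oscillations depend on the agent and its depth, and can weaken, shift or broaden until they disappear into the background. Diazepam can nearly abolish them, so omit benzodiazepines. Isoflurane and barbiturates are suspect because they also enhance GABA-A inhibition, which makes ketamine/xylazine a better starting choice. Cooling and poor oxygenation can also weaken the rhythm. Compare good and bad sessions for drug, dose, time since induction and temperature. Then record at 37 degrees under the lightest adequate anaesthesia, with consistent darkness, since light can also alter the rhythm.

Electrode contact comes next, particularly when the eyes differ. The signal is small at the cornea, and amplifier calibration does not test the connection to the animal. Check that impedances are low and similar, rewet and reseat the electrodes, and remove excess fluid that could shunt the signal. Swap electrodes between eyes to see whether the bump follows the electrode. Avoid using the other eye as the reference, which mixes the two signals.

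Analysis can also hide a rhythm that drifts or comes in bursts. Take at least five minutes of continuous, unaveraged data, with the high-pass filter at 1 Hz or below. Reject movement, calculate a Welch spectrum with 2 to 4 second windows, and subtract the fitted background slope. Inspect a spectrogram from about 3 to 20 Hz as well, where an intermittent rhythm is easier to see.

The quickest approach is to reanalyse the existing files, then record a poor animal and a known good one in the same session, changing contact first and anaesthetic depth second. Record the ECG and breathing too, and include a wild-type, because a mouse heartbeat falls in the same frequency range and could account for the convincing peaks.

If the same animal stays negative on another day and under a different anaesthetic, confirm its genotype and age, since oscillation strength changes with the stage of degeneration. A terminal recording under urethane may help, as in rd1 mice it makes the peak taller and narrower. It also slows the rhythm, so use it only to establish that an oscillation is present. A multielectrode recording from the isolated retina is the fallback, as patches oscillating out of phase can cancel at the cornea despite strong local activity.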